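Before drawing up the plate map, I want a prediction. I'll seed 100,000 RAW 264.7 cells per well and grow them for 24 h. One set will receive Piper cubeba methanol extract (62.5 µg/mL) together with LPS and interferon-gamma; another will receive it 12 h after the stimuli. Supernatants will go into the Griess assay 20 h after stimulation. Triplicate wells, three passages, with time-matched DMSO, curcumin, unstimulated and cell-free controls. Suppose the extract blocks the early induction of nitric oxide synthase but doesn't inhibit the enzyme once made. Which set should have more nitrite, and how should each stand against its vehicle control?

The set treated at 12 h should have more nitrite. Extract added with the stimuli blocks induction, so those wells should fall well below their vehicle control, approaching unstimulated levels if the block is complete. By 12 h, plenty of synthase has been made and will keep working, so the late set should be close to its vehicle control, or a little below.

Could cell damage upset this? Dead macrophages also make less nitrite, and none of the controls measures survival. However, the early set gets 20 h of extract and the late set only 8 h, so toxicity should widen the gap in the predicted direction. It could pull the late set below vehicle, and it could mimic blocked induction, so read viability on the cells left after sampling before using the pattern as evidence of mechanism.

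With the mechanism you have assumed, the prediction holds: nitrite will be low after simultaneous treatment and much higher after delayed treatment, near vehicle if the cells stay healthy.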